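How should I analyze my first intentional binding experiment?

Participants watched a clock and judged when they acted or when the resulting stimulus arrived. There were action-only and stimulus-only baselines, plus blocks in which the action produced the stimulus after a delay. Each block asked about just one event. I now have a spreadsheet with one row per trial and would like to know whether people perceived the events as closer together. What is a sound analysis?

Best answer: Most people would subtract the baseline means and run a t-test. That shows whether reports moved, but someone who occasionally reports the wrong event also produces inward shifts, of roughly the error rate times the delay. A 4% rate at 250 ms yields about 10 ms per event. This can be highly significant, even with separate blocks, so you need to compare explanations on individual trials.

1. Decide now to present results with and without people best described by false reports.

2. Measure every report from the action. Leave in those near the other event, since trimming can miss mistakes and remove real, intermittent binding.

3. Use each person's baseline mean errors (bA, bO) and variances (vA, vO) to fix A ~ Normal(bA, vA) and O ~ Normal(d + bO, vO), where d is the delay. These densities, fA and fO, are your null model.

4. Fit the false-report mixture, using (1 − p)fA + p·fO for action judgments and (1 − p)fO + p·fA for stimulus judgments, with one shared p.

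5. Fit causal inference with a free causal prior c. Simulate about 100,000 A, O pairs to approximate likelihoods. Calculate D = O − A − μ, V = vA + vO + s² and q = cL/[cL + (1 − c)/T], where L is the Normal(0, V) density at D. The integrated estimates are A + D·vA/V and O − D·vO/V. Probability matching reports these with probability q and the raw signals otherwise. Model averaging weights integrated and raw values by q and 1 − q. Use s = 10 ms, T = 250 ms and expected delay μ = 0, freeing μ only with several delays.

6. Maximize each person's likelihoods and compare AIC, calling gaps under about 2.5 ties. Simulate your delays and trial counts to check that parameters and models are recovered, as the causal variants can look alike.

7. Report p, how many people each model fits best, and both group analyses. A win for the mixture does not prove that someone lacks binding.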